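Read hastily, rare contacts between chromosomes in a DNA contact map look like noise. Yet together they position the chromosomes, so three-dimensional models built without them distort the layout of the nucleus, even when local folding looks reasonable.

Similarly, cells engineered to express the clock repressor CRY1 can contain less of it overall, possibly through feedback, while repressing its targets more strongly. Screening for extra protein discards working clones. Both filters demand something that real cases can lack.

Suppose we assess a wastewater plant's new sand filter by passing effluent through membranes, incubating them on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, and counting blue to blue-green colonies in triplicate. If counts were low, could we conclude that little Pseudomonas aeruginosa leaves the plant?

Here too, one trait decides what counts, so true cases without it disappear unexamined.

| Case | Required trait | Wrongly excluded |
|---|---|---|
| Genome model | Frequent contact | Rare contacts |
| Clone screen | Extra protein | Active, low-protein clones |
| Effluent | Blue colour | Brown-tinged P. aeruginosa |

Low counts could therefore flatter the sand filter. On this agar, most true effluent colonies are brown-tinged, while purely blue or green ones are mostly other organisms. No analogy could supply those facts.

Before judging the plant, accept blue, green, brown and mixed shades as presumptive. Restreak each directly on the same agar, up to eight per plate, and incubate identically. Limited evidence suggests that about a quarter will fail, while almost all true P. aeruginosa regrow. Count those that return in an accepted colour.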